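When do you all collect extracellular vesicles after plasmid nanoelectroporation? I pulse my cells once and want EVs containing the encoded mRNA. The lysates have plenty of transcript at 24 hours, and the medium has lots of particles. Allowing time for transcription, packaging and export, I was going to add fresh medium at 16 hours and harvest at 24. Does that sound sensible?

You could be pouring off your richest material. Export need not add a noticeable delay: vesicle and cellular mRNA can both peak at about 8 hours, with particle release peaking at about 12. Vesicle mRNA then falls quickly, so good lysates and counts don't prove continued loading.

Start by keeping hours 0–16. That window has limited support across systems, so also run one culture with complete medium exchanges every 4 hours to hour 32. Quantify EV copies and particles in each fraction, and end future harvests where extra fractions mostly contribute particles.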